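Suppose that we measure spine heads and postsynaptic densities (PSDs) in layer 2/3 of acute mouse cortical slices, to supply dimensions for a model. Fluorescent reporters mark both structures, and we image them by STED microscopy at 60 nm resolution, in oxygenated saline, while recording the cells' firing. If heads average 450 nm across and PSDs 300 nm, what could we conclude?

Model answer: Optical blur is the obvious concern, but both structures are at least five times the resolution limit.

Taking measured sizes as native also invites doubt, because preparation can contract soft compartments more than their scaffolds. That requires chemical processing, however. These cells are firing in saline and have been neither fixed nor dehydrated.

We can conclude that heads in these slices average about one and a half times the PSD width. Immersion-fixed, dehydrated slices could instead need ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs, each checked against high-pressure-frozen tissue because laboratories disagree. Our living dimensions go into the model as measured.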